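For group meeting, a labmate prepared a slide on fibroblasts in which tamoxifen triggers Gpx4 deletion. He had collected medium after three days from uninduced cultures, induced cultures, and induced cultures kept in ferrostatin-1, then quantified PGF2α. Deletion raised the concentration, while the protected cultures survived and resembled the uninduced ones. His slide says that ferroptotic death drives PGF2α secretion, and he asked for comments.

Most people would test the protected cultures against the uninduced ones and take a match as complete rescue. However, ferrostatin-1 can depress ordinary prostaglandin synthesis, and a lowered baseline can conceal an undiminished response to deletion.

He needs five conditions in one run: vehicle (V), deletion (I), ferrostatin-1 only (F), deletion with ferrostatin-1 (IF), and medium incubated without cells (M). Serum and timing should match, and he should record cell numbers and death.

F/V will show how far the baseline drops, provided F is above the quantification limit. The deciding comparison is I/V against IF/F, tested as the interaction in a two-way ANOVA of log concentrations. An IF/F near one and clearly under I/V shows a block beyond the basal effect. If the ratios are alike, general suppression could explain his slide. I must also exceed both V and M, or lost consumption could account for the apparent secretion.

A second inducer and FSP1 overexpression, with its own uninduced baseline, would strengthen the case. Even then he should drop "death drives", since both rescues stop peroxidation and death together.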